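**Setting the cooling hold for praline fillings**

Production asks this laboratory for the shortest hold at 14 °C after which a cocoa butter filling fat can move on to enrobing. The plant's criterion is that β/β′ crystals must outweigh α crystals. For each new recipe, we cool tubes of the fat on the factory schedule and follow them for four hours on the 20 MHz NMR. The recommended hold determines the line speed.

A quick fit with one function per phase can recommend too long a hold, because its Gaussian counts misfitted β/β′ signal as lingering α.

1. Acquire about 100 µs of free induction decay followed by CPMG echoes spanning the liquid decay. Echoes help distinguish semisolid from oil.
2. Restrict α to 20 Gaussians, exp[−½(t/T)²], evenly covering 11–13 µs. This limits what α can absorb.
3. Represent β/β′ by 40 functions exp[−½(Bt)²]·sin(At)/(At), evenly covering A = 0.145–0.190 rad/µs, plus 100 log-spaced exponentials covering 17–45 µs. These accommodate its non-oscillating signal too.
4. Fix B by minimising residuals for well-tempered fat, expecting 0.060–0.067 µs⁻¹, so that all time points share one model.
5. Add 100 log-spaced exponentials each for semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s), so that mobile material is counted separately.
6. Fit only amplitudes by non-negative least squares, and normalise the class sums.
7. Choose the first time when pooled β/β′ exceeds α by more than the replicate scatter.
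8. Verify that hold by diffraction, since validation is limited and this fit can also overstate β/β′.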